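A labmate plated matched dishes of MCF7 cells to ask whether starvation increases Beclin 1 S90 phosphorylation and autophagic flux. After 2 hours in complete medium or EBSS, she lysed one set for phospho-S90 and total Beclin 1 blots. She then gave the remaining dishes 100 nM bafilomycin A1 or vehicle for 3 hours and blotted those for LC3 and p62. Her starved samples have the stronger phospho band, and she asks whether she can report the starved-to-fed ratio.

A hurried review would blame bafilomycin for distorting this ratio and reject a sound measurement. That concern applies when the phospho blot uses cells exposed to the inhibitor. At 100 nM for 3 hours, it raises S90 phosphorylation even in complete medium, so a treated reference can understate the effect of starvation. N-acetylcysteine can prevent that rise, which points to reactive oxygen species.

Here, she lysed the cells for the Beclin 1 blots before adding any drug. It cannot have contributed to either band, and her fed sample is a valid baseline.

She should proceed as planned. For each sample, she divides phospho-S90 by total Beclin 1, then divides the starved value by the fed value and summarizes that ratio across independent repeats. This comparison needs no antioxidant control or change in drug exposure.

The remaining dishes give flux in the ordinary way, as loading-normalized LC3-II with bafilomycin minus that with vehicle in each medium. Loss of p62 in the vehicle dishes provides the usual cross-check.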